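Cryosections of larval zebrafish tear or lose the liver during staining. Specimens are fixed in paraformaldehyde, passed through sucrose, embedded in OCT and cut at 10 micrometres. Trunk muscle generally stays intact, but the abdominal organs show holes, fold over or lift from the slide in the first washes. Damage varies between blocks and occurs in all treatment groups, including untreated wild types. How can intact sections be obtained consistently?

The likeliest cause is incomplete fixation or sucrose infiltration, which harms soft viscera first and varies between blocks. Poor slide adhesion comes next, then cutting temperature.

Inspect sections before washing. Existing holes suggest preparation or freezing damage, chatter or scores suggest cutting, and intact sections that later lift indicate poor adhesion.

1. Fix in fresh 4% paraformaldehyde overnight at 4 °C with rocking, then wash in PBS.
2. Infiltrate with 15% sucrose until the larvae sink, then 30% overnight at 4 °C.
3. Remove excess sucrose and leave in OCT for 30 to 60 minutes, since a liquid film separates tissue from the block.
4. Embed in fresh OCT and freeze in isopentane on dry ice to limit ice crystals.
5. Equilibrate blocks for 30 minutes at about minus 20 °C and use a new blade. Go warmer if sections crack, colder if they compress.
6. Collect on charged slides, such as Superfrost Plus, and dry for one to two hours at room temperature.
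7. Postfix for 10 minutes in 4% paraformaldehyde, then wash slides flat, pipetting beside the tissue.

Try the last three steps on existing blocks first, although freezing holes cannot be repaired. If losses continue, cut at 14 to 16 micrometres onto gelatin-coated slides. Paraffin gives better morphology, provided you don't need to stain lipids.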